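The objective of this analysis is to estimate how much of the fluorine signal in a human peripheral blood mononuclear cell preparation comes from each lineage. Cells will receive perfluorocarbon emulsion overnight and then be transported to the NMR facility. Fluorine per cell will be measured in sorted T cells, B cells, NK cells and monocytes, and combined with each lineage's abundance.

**Calculation.** Each lineage's share will equal its cell number multiplied by its fluorine per cell, divided by the sum of those products. An error in monocyte number therefore distorts every share.

**Cell numbers.** All counts will come from the labeled, transported preparation. With one emulsion at least, this handling makes the CD11b+CD14+ fraction of human mononuclear cells read about ten times lower than in unlabeled culture, despite comparable viability. Unlabeled frequencies would overstate the monocyte share if cells are missing, whereas CD14 gating would understate it if they have only dimmed. Either is possible.

**Recovery check.** Each donor will supply an unlabeled culture handled in parallel. Both cultures will receive counting beads and stains for viability, CD45, CD11b, CD14, HLA-DR and CD33. Monocytes will be counted and sorted with the same CD14-independent gate.

**Acquisition.** Pending pilot data, the stopping count will be the desired CD11b+CD14+ events divided by one twentieth of the unlabeled fraction.

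**Decision.** One pair will be analyzed first to set the sorting input, and shares will be reported only for preparations with a direct monocyte count.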